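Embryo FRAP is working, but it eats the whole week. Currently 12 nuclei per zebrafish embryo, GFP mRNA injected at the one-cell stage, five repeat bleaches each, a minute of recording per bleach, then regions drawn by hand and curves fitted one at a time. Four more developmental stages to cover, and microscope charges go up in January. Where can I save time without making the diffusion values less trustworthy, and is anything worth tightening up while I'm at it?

Cut the recording length first, then the repeats, and automate the analysis. Free GFP usually recovers in a nucleus within a few seconds, so most of each minute is probably plateau. Truncate some existing curves to 10 seconds and refit. If D holds and the averaged tail is flat by then, record for that long, and recheck with a few full-length curves at each new stage. A GFP fusion that binds chromatin may need longer.

Next, compare D from the first one or two bleaches with D from all five. Repeats mostly reduce measurement noise while using up the nuclear pool, and a trend from first to fifth suggests they are doing harm. I would aim for two bleaches on each of six nuclei, in six to eight embryos per stage from at least three clutches. Embryos are your independent replicates, so subsample your current data to confirm that six nuclei give much the same embryo mean. That takes recording from an hour per embryo to about two minutes.

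Mount several embryos per dish and save their positions. Staggered fertilisations let you cover multiple stages in one booking, provided you stage by morphology.

For analysis, use a Fiji or Python script that reads the bleach region from the metadata, segments the nucleus from prebleach frames, subtracts background, normalises to the whole nucleus and fits everything in a batch. Check it against your manual fits and inspect the residuals. With charges rising, validate the shortened protocol now, collect the data, and finish the script afterwards.

The main thing to tighten is timing. GFP moves appreciably during the bleach, so keep the pulse as short as possible, image a small region every 10 to 20 ms, and model the actual bleach duration and delay, matching the first postbleach profile. Nuclei also shrink during development, so use a model that accounts for their size, or geometry could masquerade as a change in D. Keep temperature and imaging depth consistent, and exclude cells entering mitosis.

A slow pool of a few percent can also lower the fitted D, because slow molecules stay in the beam and bleach more deeply. Whether free GFP has one is disputed, so fit one component first and check each stage's averaged residuals, especially the earliest frames. Add a slow pool only if it removes a reproducible mismatch, then compare the fast D and slow fraction separately.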